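An hour after capsaicin, a rat's gut arteries still relax normally to acetylcholine. You would think that only the sensory nerves had been silenced, as intended. But the vessel lining has nearly stopped making nitric oxide, and other dilators are covering for it. Any drug response lost along with that gas gets attributed to nerves.

So a tool can damage two things while compensation keeps the control looking healthy.

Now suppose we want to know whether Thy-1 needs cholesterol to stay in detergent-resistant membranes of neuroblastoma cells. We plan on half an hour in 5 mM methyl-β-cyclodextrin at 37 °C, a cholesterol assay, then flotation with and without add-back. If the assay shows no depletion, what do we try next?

Once more, our controls are blind to a second casualty, whose effects would go under the first one's name. For nerves, read cholesterol, and for nitric oxide, read other lipids. Turn up the dose, obtain a rescue, and you could overcredit cholesterol.

Even mild cyclodextrin can evict proteins, with phosphatidylcholine and sphingolipid shares down and bulk cholesterol apparently intact. Add-back can rescue regardless, though compensation here is only a proposed explanation. Not every lab sees this, so look for yourselves. Stay at 5 mM and run the gradients. Measure all three lipid classes per milligram of protein in vehicle, treated, add-back and recovery dishes. If the others fall, lower cholesterol by reducing its synthesis, and see whether Thy-1 still moves.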